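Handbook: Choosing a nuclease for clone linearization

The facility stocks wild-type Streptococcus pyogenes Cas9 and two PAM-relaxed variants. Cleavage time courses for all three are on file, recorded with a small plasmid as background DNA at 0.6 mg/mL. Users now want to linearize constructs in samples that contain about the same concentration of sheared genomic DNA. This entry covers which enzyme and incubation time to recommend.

Retest each enzyme in the users' DNA before recommending one. Sheared genomic DNA can inhibit far more than equal plasmid mass.

1. Titrate each background separately from 0 to 0.6 mg/mL, because relaxed variants that cut amid plasmid may yield nothing detectable here.
2. Sample from seconds to two hours, recording rate and fraction of total target cleaved. Wild-type can start promptly yet stall near one-fifth.
3. Choose an enzyme and dilution that reach the required yield, then read off the time. Waiting longer may not raise a low plateau.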